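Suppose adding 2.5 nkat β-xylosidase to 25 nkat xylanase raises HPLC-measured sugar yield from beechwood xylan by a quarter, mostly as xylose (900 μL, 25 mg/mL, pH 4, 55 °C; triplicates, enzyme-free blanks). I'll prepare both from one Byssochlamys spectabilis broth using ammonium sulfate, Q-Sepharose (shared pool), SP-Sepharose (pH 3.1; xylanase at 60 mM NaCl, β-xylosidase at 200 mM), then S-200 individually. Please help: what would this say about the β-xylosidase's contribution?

Xylanase cuts the xylan backbone into xylobiose and longer oligosaccharides, and β-xylosidase releases xylose from their non-reducing ends. A gain consisting mostly of xylose is therefore the expected signature. The amounts are also plausible. The reaction contains 22.5 mg of xylan, or roughly 150 μmol of xylose residues, while 2.5 nkat nominally turns over 9 μmol per hour. Rates on natural oligosaccharides will differ from the assay rate, but hours of incubation could give a substantial gain.

Because both enzymes come from one broth and share a Q-Sepharose pool, the β-xylosidase might carry extra xylanase. However, elution at 60 and 200 mM NaCl followed by separate gel filtration should resolve them well. Even contamination equal to the β-xylosidase's own activity would raise the xylanase dose by only 10%, and would mainly produce oligosaccharides. That cannot reasonably explain a 25% gain dominated by xylose. Conversely, any β-xylosidase left in the xylanase would be present in both reactions and would tend to shrink the difference.

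The meaning of yield also deserves consideration, since splitting sugars that were already counted can raise the total. On a mass basis, converting xylobiose to xylose adds only about 6% through water uptake, well short of a quarter. On a molar basis it doubles the count, so yields should be expressed as mass or xylose equivalents. Conversion of longer, unquantified oligosaccharides into xylose is a real contribution, although it need not mean that more polymer was dissolved.

The result would thus support the straightforward reading: β-xylosidase at one tenth of the xylanase's nominal activity complements it, raising measured sugar yield by about 25% under these conditions, most likely by converting its oligosaccharide products to xylose. A formal claim of synergy would additionally need a β-xylosidase-only reaction, but the stated contribution stands without one.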